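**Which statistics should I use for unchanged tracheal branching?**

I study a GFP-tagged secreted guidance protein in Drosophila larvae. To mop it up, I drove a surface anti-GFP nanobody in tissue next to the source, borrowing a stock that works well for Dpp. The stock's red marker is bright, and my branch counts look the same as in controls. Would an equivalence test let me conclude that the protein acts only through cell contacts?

No test can establish that from these counts. The red marker proves expression, but nanobody capture can fail for a particular ligand even when the tag fits.

Look for stock-dependent GFP accumulation on the neighbouring tissue. If it is absent, try expressing your protein's binding receptor isoform there, watching for unwanted signalling. Verify accumulation, then reduced GFP in normally located tracheal cells at matched stages.

Receptor sinks can be partial: the worm EGL-15(5A) version misplaces about half its targets. Success in flies needs checking, and a bystander cannot intercept strictly contact-delivered ligand.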